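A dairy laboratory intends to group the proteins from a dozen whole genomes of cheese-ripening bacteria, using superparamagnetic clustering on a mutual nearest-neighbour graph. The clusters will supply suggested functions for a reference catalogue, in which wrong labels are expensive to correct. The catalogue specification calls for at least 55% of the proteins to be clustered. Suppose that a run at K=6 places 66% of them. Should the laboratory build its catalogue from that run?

Yes. The choice of K trades coverage against accuracy, and this run already exceeds the coverage requirement by 11 percentage points.

Difficulty arises when a project needs more coverage and reclusters everything at a large K. For PDB sequences, moving from K=20 to all neighbours adds errors mainly among sequences that already had a cluster. For bacterial genomes, the same move loses both accuracy and coverage. A project short of coverage should therefore raise K through 2, 6, 20, 64 and all neighbours, freezing its assignments at each stage.

This laboratory has no shortfall. On bacterial genomes, fixed K=6 is at least as accurate as the staged procedure. Its price is covering up to a quarter fewer sequences, which the specification can absorb. A single run, carried out as follows, is sufficient.

1. Search every protein against every other, and reject matches whose E-value is greater than 0.1.
2. Convert each remaining match to a distance, d = −1/log10(E).
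3. Connect two proteins only when each is among the other's six closest neighbours.
4. Using 20 spin states, heat the system from 0.0001 to 2 in increments of 0.01. Allow 200 iterations at each temperature, continuing from the spins left by the last one.
5. Form clusters by linking neighbours with a spin correlation above 0.5.
6. Retain the leaves of the resulting hierarchy. A leaf melts without breaking into two or more subclusters of three or more proteins.
7. Assign each leaf the commonest label among its annotated members, and record how many disagree.
8. Count the leaves occupied by each known family. Majority-label scoring does not penalise fragmentation, so merge leaves where a catalogue entry is meant to represent a whole family.

With its target met at an accurate setting, the laboratory should keep K=6 and compile the catalogue.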